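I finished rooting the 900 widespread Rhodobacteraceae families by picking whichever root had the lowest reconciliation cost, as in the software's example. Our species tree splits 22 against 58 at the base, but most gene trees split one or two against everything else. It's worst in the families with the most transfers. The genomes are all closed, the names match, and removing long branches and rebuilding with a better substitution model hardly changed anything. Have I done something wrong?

Probably not. This looks like a known weakness of parsimony rooting. When transfers are common, many roots cost almost the same, and the winner drifts toward the tips.

Check how many roots tie or fall within one transfer's cost of the best, and whether your script just takes the first. Then reroot all 900 by minimal ancestor deviation (MAD), which uses branch lengths and is less sensitive to transfer and tree error, though very uneven rates can mislead it. Reconcile again and keep the MAD roots, even if they cost slightly more. Prefer parsimony only below roughly 0.05 transfers per leaf, with loss/duplication/transfer costs of 1/2/5. Costlier transfers tend to improve roots, but won't rescue transfer-rich families.

Individual trees needn't split 22 against 58, but the typical ratio should be similar if transfers rarely cross that split. That is only an indirect check.

For events, ALE or AleRax on unrooted bootstrap or posterior tree samples averages over root and topology uncertainty. Where methods still disagree, keep only events that hold across plausible roots.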